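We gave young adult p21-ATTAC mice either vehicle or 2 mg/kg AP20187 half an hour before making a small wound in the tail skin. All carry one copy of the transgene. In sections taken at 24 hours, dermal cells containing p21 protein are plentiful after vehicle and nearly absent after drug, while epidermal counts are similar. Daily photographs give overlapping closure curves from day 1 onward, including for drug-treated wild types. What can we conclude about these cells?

Closure curves like these arise through a chain of events. The drug activates the transgene's caspase, the caspase kills p21-positive cells, and healing slows to the extent that it needed them. Overlapping curves therefore mean either that the cells survived through the relevant period or that losing them mattered little.

Survival is a concern when heterozygotes receive a single 2 mg/kg dose, probably because one copy supplies too little caspase. The remedy then is to breed homozygotes. Late dosing can also fail, since wound edges make p21 from stored mRNA as early as 90 minutes after injury.

Here, dosing preceded injury and the dermal cells were gone at 24 hours. One copy sufficed, so analyze as usual. Calculate R(t) = area(t)/area(0) for each mouse, average over days 1–3, and report the drug-minus-vehicle difference with its confidence interval. A narrow interval around zero means that removing these dermal cells has little effect on early closure. It says nothing about keratinocytes, which remained. Findings differ among laboratories, so check depletion and closure again before extending this to other wounds.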